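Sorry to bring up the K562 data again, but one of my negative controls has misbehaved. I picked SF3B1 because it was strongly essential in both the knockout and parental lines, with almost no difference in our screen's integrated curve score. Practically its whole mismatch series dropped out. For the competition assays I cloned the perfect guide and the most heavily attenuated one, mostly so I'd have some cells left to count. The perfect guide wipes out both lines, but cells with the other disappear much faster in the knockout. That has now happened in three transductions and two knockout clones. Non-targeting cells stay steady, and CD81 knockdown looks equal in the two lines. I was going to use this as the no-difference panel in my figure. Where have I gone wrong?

Your assay looks fine, and you may have a real hit. When nearly every guide drops out in both lines, the integrated score has no room to show a difference. Your weakest guide probably reaches the range where the knockout's greater sensitivity becomes visible.

Check that guide's screen counts, at an early time point if available, then compete two or three weak guides at independent SF3B1 sites. Measure SF3B1 RNA at baseline and around day three, because a strong CD81 guide can mask unequal CRISPRi activity. Restoring the knocked-out gene should remove the difference, and a pladienolide B dose response gives a CRISPRi-independent test.

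For the no-difference panel, choose a gene with matching, intermediate depletion in both lines. Other strongly depleted genes could hide similar hits, so also compare every gene's fitted fitness between lines at zero predicted guide strength (or the weakest covered), leaving the intercept free. Report hits from either score, checking that new ones rest on several weak guides with usable counts.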